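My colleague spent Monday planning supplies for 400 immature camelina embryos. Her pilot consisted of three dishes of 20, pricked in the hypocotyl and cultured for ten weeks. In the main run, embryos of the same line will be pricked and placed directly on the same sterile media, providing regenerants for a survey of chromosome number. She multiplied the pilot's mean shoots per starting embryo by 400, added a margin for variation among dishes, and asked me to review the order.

The embryos go straight from the needle to sterile medium in both runs, and neither run involves Agrobacterium. Her pilot therefore represents the treatment she will actually use.

A pricked-only pilot can mislead when the main run adds inoculation. In immature camelina embryos, limited evidence suggests that inoculating wounded tissue can raise shoot production, leaving a laboratory short of rooting vessels. Here there are no bacteria, and there is no immersion, vacuum or co-cultivation step that might contribute to such a rise. Whatever benefit comes from pricking itself is already included in her counts.

Her calculation is sound. Expected shoots equal 400 times the pilot mean, and dividing by the number of shoots per vessel gives the vessels required. Using starting embryos as the denominator correctly allows for those that die or never respond, while the spread among dishes is a sensible guide to her margin. I approved the order as written, with the routine advice to recount shoots during elongation before pouring the rooting medium.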